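Dividing by generations is meant to make gene-knockdown screens of different lengths comparable. It presumes that each strain's log abundance changes steadily. When the decline bends, perhaps because some cells escape knockdown, the calculation turns that bend into an apparent difference between growth conditions.

Estimating dengue prevalence without confirmed diagnoses also rests on a presumption: that blood measurements within cases and non-cases are alike across clinics. Other differences between clinics probably get converted into prevalence, which can read much too high. Both shortcuts replace a measurement with an assumption, whose failure then contaminates the answer.

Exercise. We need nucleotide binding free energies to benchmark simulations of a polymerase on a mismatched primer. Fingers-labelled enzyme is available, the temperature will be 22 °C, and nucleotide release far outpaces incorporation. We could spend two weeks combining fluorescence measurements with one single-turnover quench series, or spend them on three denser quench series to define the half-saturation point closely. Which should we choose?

Solution. The second option substitutes an assumption, that rate simply reports occupancy, for a binding measurement. This matches the steady decline and the equivalent clinics, while the inferred Kd matches the gene score and the prevalence.

Experience with this reaction, though limited to one enzyme and mismatch, supplies the direction. Half-saturation can require roughly four to thirteen times the net Kd, possibly because a loosely bound second nucleotide promotes chemistry. Binding would seem about 0.8–1.5 kcal/mol too weak, and we might reject a sound simulation.

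Choose the first option, since slow chemistry doesn't guarantee that the midpoint is a binding constant. Titrate with a dideoxy primer, keeping DNA in excess. Obtain ground-state binding, closing and opening constants by stopped-flow, and check that Kground/(1 + kclose/kopen) matches the titration. Repeat the stopped-flow series with the normal primer, fit globally with the quench data, and benchmark against the net Kd for the primer being simulated.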